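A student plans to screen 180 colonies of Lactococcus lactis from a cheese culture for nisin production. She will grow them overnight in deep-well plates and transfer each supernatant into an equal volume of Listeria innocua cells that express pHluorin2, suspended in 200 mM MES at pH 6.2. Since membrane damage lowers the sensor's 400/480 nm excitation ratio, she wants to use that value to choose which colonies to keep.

**1. The natural first attempt is to use the supernatants as they come and keep the colonies with the lowest ratios. Why is that inadequate?**

Overnight growth can leave the medium lactate-rich and at about pH 4–4.5. Supernatant like this from a nisin-producing L. lactis strain can dim the L. innocua sensor until neither excitation peak remains, and the MES does not reliably protect it. Two readings from a featureless spectrum can still be divided, so her spreadsheet would look complete while some entries said nothing dependable about membranes. Acid and lactate may act jointly to cause this, but the mechanism is unsettled.

**2. How should she prepare and read the samples?**

Above all, she should raise each supernatant to pH 6.2 with 1 M NaOH before adding cells. Both peaks then survive, and damage can be read. If exact titration of 180 samples is too slow, a shortcut that rests on bench experience is to aim for pH 5.5–6.5 in the first round.

She should then mix samples 1:1 with the sensor, include medium-only and permeabilized controls, and incubate for 30 minutes. Finally, she should record the intensity, I, at 520 nm after excitation at 400, 440 and 480 nm. She may use I400/I480 only where I440 < (I400 + I480)/2. Among those wells, a ratio that drops from the medium control toward the permeabilized control marks a hit.

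**3. Suppose several wells do not satisfy the inequality. Should she drop those colonies?**

No. The test tells her that the dip between the peaks is missing. It does not tell her why, or whether the colony makes nisin, and its benefit to hit accuracy remains undetermined. Throwing those colonies away could cost her real producers. She should prepare fresh supernatants from them, and from every hit found after rough adjustment, and test them all at pH 6.2.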